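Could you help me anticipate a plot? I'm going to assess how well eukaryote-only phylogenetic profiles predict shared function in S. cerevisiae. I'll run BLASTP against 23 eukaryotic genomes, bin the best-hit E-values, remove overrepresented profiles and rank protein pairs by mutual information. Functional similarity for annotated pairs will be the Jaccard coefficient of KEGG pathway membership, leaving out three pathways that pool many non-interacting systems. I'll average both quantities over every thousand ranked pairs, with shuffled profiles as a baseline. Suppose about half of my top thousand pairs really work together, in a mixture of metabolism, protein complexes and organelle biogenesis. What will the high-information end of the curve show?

Let's build the top point from its ingredients. Its height is roughly the fraction of real partners times their average Jaccard score, plus a small contribution from unrelated pairs.

Could KEGG miss enough real relationships to flatten it? That error wouldn't cancel against the baseline, which has few real partners to lose. However, we score only annotated pairs, so proteins absent from KEGG drop out instead of scoring zero. KEGG also covers metabolism and many major complexes, including the ribosome, proteasome and respiratory chain. We will lose some organelle biogenesis pairs and score some partners on separate maps as zero, but flattening the curve would require nearly all the annotated partners to be missed. That is unlikely with this mixture. Dropping the three pooled pathways mainly removes undeserved matches.

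What else differs in our baseline? Shuffling entries destroys the relatedness of genomes as well as functional signal, so shuffled pairs will generally reach lower mutual information. That changes how far right their curve extends, but their Jaccard scores should stay near the random-pair level, roughly a few hundredths.

So we should see the high-information end rise clearly above the shuffled baseline. If half the scored pairs are real and average roughly 0.3 to 0.6, allowing for partial overlap and missed links, the top point will sit at roughly 0.15 to 0.3. The rise may span only a few points, since each pools a thousand pairs. We should read its height as mean pathway overlap, which will be lower than the fraction of correct predictions.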